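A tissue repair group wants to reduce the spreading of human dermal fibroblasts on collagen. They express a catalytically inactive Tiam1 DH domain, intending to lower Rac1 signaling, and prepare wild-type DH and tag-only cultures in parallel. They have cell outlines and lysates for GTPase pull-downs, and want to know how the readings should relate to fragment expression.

Start from what the fragment binds. GTP loading depends on free endogenous exchange factor, F = T − M, where T is the total and M is the amount inhibited by myosin II. Myosin holds Dbl-family factors through their DH domains, so an added DH domain, even a dead one, can reduce M and increase F.

Let S be the available GTPase. With a dead fragment, loading is roughly proportional to F × S. Sequestering substrate lowers S, while occupying the inhibitor raises F. Assuming a dominant negative effect counts only the first term. Where myosin holds a large pool, more fragment could mean more activity.

To find the direction, calculate A = (pulled-down/total GTPase) / (the same ratio for tag alone). Do this for Rac1 and Cdc42, matching expression, serum and harvest time. Similar values above one for both fragments suggest noncatalytic activation.

This mechanism has mixed support and may not apply to your fibroblasts. Test whether M falls by precipitating endogenous Tiam1 through an epitope outside DH and measuring myosin IIB per recovered Tiam1. Compare with independent release by 50 µM blebbistatin for 30–60 minutes.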